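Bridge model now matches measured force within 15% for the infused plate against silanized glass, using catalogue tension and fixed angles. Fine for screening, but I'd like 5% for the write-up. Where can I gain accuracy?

Start by replacing the fixed angles with values from side-view video at both plates. Oil can cross the bridge and form a pinning ridge on the glass, so its dry advancing and receding angles may badly understate the range. In slow cycles, expect the infused end to slide at nearly constant angle while the glass angle sweeps without plateaus. If your video agrees, hold the glass radius constant throughout. Near 90°, a few degrees matters.

Fix the tension too. If the oil cloaks the drop, as silicone does water, the effective value is roughly 60 to 65 mN/m rather than 72, which could explain most of your error if the model runs high. Measure it on an oil-coated pendant drop.

Then check volume and gap zero, and include small oil ridges at both plates. Dyed oil can confirm transfer when the ridge is too small to see.

The residuals will guide you: a constant percentage suggests tension or force calibration, an approach/retraction difference suggests hysteresis, and growth at small gaps suggests a gap offset. Check that repeats agree within 5% before refining further.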